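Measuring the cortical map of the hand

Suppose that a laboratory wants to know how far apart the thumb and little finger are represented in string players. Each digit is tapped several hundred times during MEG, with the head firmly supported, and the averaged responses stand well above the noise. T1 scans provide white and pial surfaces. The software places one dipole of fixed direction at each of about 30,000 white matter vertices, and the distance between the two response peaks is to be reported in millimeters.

These fields arise from currents along cortical columns, which need not meet the white surface perpendicularly. The assumed direction can shift peaks by millimeters, enough to affect a distance between digits. Full-resolution or patch-averaged normals should not improve fit, since they turn dipoles about 10° and MEG resolves roughly 15°. Instead, retain matching white and pial vertices, w and p, during decimation and use the link vector (p − w)/‖p − w‖, about 25° from the normal. Recompute the lead fields. Evidence is limited, so check that free energy rises by more than 3 before measuring distances.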